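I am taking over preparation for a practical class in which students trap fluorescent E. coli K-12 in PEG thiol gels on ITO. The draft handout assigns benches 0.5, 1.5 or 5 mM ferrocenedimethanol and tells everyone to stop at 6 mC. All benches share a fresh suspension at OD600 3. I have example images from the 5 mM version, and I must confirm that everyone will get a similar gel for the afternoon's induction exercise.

I can't approve this on charge alone. The two dilute mixtures fall below roughly 2 mM, where I expect plenty of charge and very little gel. The likely reason is that the bacteria reduce oxidized mediator, which shuttles back to be counted again. Crosslinking follows supply minus competing consumption, and waiting hardly helps when those nearly cancel. Diluting the culture to OD600 1 is unlikely to rescue it, and so is turning up the voltage.

I'll rewrite the handout for 5 mM at +0.8 V, where a minute should give around 60 µm. The threshold comes from one formulation and short runs, so before allowing anything lower I'll rehearse each concentration with our cells for 10–120 s. I'll label about 0.1% of the PEG in a contrasting color, rinse, and take confocal stacks. The pause after loading must stay constant, because settling inflates cell counts.

Then I'll chart thickness and trapped cells against integrated current, one line per concentration. Only mixtures whose thickness climbs convincingly go to the benches, and students can vary time within those.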